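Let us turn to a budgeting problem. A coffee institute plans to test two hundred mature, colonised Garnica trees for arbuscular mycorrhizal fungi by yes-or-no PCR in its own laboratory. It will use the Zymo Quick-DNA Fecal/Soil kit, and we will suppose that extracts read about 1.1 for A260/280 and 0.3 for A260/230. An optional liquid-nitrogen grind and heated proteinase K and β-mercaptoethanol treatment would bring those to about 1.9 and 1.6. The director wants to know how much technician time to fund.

Notice that the only thing this laboratory needs is a band, and no outside facility is setting purity requirements. In mature, colonised Garnica roots, the ordinary kit extract already gives that band at 1.1 and 0.3. The longer procedure does improve the ratios, but it roughly doubles extraction time, with no demonstrated benefit for detection. Budget on the ratios and you pay for all those extra hours.

What you should fund is a check before any low-ratio tube is discarded. Run it undiluted and diluted tenfold, fiftyfold and 250-fold, each with and without a spike of amplifiable target. Your spike-only control must amplify, and your no-template control must not. Keep any extract giving an unspiked band near 300 bp, use that dilution, and sequence one band.

For the remainder, a suppressed spike means cleanup or re-extraction, with more dilution first only if 250-fold still suppresses. A spike unaffected even undiluted means checking colonisation and re-extracting.

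So tell the director to fund standard kit extractions, these dilution checks and a reserve for repeats.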